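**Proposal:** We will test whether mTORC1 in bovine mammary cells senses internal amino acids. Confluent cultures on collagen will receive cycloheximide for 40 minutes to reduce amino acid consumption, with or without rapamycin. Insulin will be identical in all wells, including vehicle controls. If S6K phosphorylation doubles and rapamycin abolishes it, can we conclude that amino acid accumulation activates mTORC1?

**Review:** Unequal hormone stimulation would be the obvious objection, but you hold insulin constant.

The weaker point is that one drug effect is taken to explain the entire difference from control. Any accompanying effect in the same direction gets silently added to it. In neurons, some calcium channel blockers also reduce the electrical spike that opens other channels, so their target probably receives too much credit.

Your accompanying effect is the decay of regulatory proteins that can no longer be made. You could report sensing when a restraint has simply disappeared, and rapamycin would suppress the signal either way.

Specifically, cycloheximide depletes NPRL2, a subunit of the mTORC1 suppressor GATOR1. Overexpressed, tagged NPRL2 halves in about 15 minutes in human cells. That is only grounds for suspicion in cattle, but enough to leave your conclusion unsupported. Substitute 50 minutes of amino acid withdrawal and 10 minutes of refeeding. If the drug stays, measure NPRL2, intracellular amino acids and phosphorylation over the first half hour, and check whether the latter two rise while NPRL2 is still intact.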